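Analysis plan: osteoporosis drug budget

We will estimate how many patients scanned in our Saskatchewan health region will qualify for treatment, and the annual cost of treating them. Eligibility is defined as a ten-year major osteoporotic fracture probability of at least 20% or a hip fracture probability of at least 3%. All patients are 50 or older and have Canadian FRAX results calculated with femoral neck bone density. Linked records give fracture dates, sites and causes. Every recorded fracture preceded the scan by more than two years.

Probabilities will be corrected before eligibility is counted. FRAX records prior fracture as yes or no, so it understates risk after old clinical vertebral or multiple fractures, even with bone density included. Raw scores would leave the budget short.

1. We will count each patient's distinct, clinically diagnosed low-trauma fractures, omitting the skull, neck, hands, ankles and feet, and confirm that any qualifying fracture was entered as "yes".
2. For two or more fractures, we will multiply major fracture probability by 1.3 and hip probability by 1.7. Spinal involvement adds no further factor.
3. For a single clinical vertebral fracture, we will multiply only major fracture probability by 1.3.
4. All other scores, including those after a lone hip fracture, will stand.
5. We will then apply the thresholds and multiply the eligible count by expected uptake and annual cost per patient.

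The factors have only internal validation, mostly in women. Sensitivity analyses will therefore repeat the costing with unadjusted scores and with hip factors of 1.3 and 2.1.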